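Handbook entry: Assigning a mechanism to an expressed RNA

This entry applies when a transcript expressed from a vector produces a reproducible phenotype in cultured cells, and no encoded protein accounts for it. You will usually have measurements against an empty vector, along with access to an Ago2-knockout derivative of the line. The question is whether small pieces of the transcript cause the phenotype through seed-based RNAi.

The usual first move is to confirm that a transfected siRNA fails in the knockout and label whatever survives as RNAi-independent. This is unsafe, because vector-expressed shRNAs can remain active where the siRNA fails. Seed repression needs no slicing, so other Argonautes may carry it, although that explanation is unproven.

1. Deliver the positive controls as you deliver the transcript. Express at least two known seed-acting shRNAs and a scrambled control with comparable vectors, selection and timing. Everything else depends on this match.
2. Verify expression and compare each construct with its negative control within each genotype, because weak expression can resemble rescue.
3. Interpret the controls before the transcript. If they stop working and the transcript does not, you have evidence against RNAi. If they persist or are missing, conclude only that Ago2 is unnecessary in these cells and RNAi remains possible. Persistence does not support RNAi either.
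4. If the controls persist, remove Ago1 and Ago3 too, and retest. Measure Ago4, since it can rise and a triple knockout may retain RNAi. Drosha or Dicer knockouts are no substitute, because fragments can load without either enzyme.
5. Repeat in another line, because Ago2 dependence varies with background.
6. Capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound RNAs against an empty-vector sample to see what is loaded. Divide transcript-derived reads of 18–25 nucleotides by all reads, extract their seeds at positions 2–7, and test abundant species as siRNAs.
7. If seed-toxicity scores are available, compare enriched and depleted endogenous RNAs. Shifts in that pool may track the phenotype, though only as a correlation.

The delivery mismatch has been documented narrowly, and other labs report mixed outcomes. Check it locally by testing transfected and expressed controls side by side.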